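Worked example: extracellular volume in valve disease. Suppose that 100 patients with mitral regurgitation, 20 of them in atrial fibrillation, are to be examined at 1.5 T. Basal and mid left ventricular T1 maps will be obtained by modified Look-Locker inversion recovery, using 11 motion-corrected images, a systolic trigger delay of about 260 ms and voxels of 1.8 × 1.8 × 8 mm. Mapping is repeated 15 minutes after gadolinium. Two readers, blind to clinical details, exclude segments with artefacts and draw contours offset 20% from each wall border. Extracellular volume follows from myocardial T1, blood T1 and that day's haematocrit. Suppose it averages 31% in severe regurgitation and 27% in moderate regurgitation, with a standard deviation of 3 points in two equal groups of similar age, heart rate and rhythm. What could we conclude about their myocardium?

I'll start with the size of the difference. With 50 patients per group and a standard deviation of 3 points, the standard error is 0.6, so the 4-point gap has a 95% confidence interval of about 2.8 to 5.2. An artefact would need to act several points more strongly in one group to explain it.

Could mapping in systole do that? Myocardial blood content and motion vary through the cycle, and blood mixing into wall voxels inflates extracellular volume. However, I would expect a phase effect of roughly a point or less, largely shared by both groups. The thicker systolic wall also reduces mixing, and the 20% offsets remove the most vulnerable voxels. With blood's extracellular fraction near 60%, the severe group would need roughly an extra eighth of its sampled volume to be cavity blood to move from 27% to 31%. That seems implausible in the middle of a contracted basal or mid wall, even in a dilated ventricle.

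I also wonder about atrial fibrillation, since irregular beats can disturb image registration and magnetisation recovery. But systolic timing varies less than diastolic timing, segments with artefacts are excluded, and the groups have similar rates and rhythms. I would expect some extra scatter, with little bias between groups.

I would therefore conclude that the severe group has a real increase in the extracellular fraction of its basal and mid left ventricular myocardium, about 4 percentage points or 15% in relative terms. In chronic volume overload, the likeliest explanation is more diffuse interstitial fibrosis. The measurement is of space rather than collagen, so oedema or any focal scar within the contours could contribute. It is an association between overlapping groups, and does not by itself establish cause or classify an individual patient.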